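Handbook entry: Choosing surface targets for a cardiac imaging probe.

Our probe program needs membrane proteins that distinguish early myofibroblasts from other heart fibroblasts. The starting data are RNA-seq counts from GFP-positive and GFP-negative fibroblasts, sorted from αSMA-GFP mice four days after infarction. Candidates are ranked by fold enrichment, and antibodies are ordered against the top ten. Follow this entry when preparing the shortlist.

1. Hold the ranking. At day 4, green cells are mostly genuine, but roughly four in five αSMA-positive cells can be dark, making good targets look unselective.
2. Co-stain day 4 fibroblasts for GFP and αSMA, and count dark cells containing the protein. Evidence for this shortfall is limited, so check our line.
3. If more than about a tenth contain it, rebuild the ranking from fixed, αSMA-antibody-sorted cells, piloting RNA quality first. Fold enrichment needs a negative comparator.
4. Alternatively, validate day 10, when agreement should exceed 90%, if later targets would serve.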